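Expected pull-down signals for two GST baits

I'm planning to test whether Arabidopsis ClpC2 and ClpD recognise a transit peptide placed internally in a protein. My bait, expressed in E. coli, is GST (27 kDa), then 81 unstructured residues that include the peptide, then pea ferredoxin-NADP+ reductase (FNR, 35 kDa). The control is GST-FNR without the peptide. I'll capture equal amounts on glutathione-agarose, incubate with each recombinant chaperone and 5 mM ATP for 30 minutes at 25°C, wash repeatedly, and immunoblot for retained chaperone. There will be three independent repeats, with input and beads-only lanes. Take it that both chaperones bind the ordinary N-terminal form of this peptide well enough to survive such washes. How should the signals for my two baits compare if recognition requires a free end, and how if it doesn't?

If recognition requires a free end, the internal-peptide bait should retain no more chaperone than GST-FNR, with both probably close to the beads-only background. If it doesn't, the internal-peptide bait should give a clearly stronger band than GST-FNR in all three repeats. Judge ClpC2 and ClpD separately against their own inputs, since they need not behave alike.

The reason is that both baits contain GST and FNR, so any binding to those proteins or to the agarose appears in both lanes. The inserted segment is what differs, and its peptide is tethered at both ends. Because the N-terminal form survives these washes with both chaperones, a loss of binding on moving it inside is informative.

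Could the two folded neighbours simply bury the peptide and mimic a need for a free end? That would require a short tether or stable packing against one of them. An unstructured stretch of 81 residues has a fully extended length of roughly 28 nm and, as a flexible coil, typically spans roughly 6 to 8 nm. The flanking domains are each only about 4 to 6 nm across and can swing apart freely. The peptide should therefore be exposed, and burial is an unlikely explanation for a negative result.

Binding above GST-FNR would thus show that an internal sequence can be recognised, while equal background signals would support a need for a free end for stable binding.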